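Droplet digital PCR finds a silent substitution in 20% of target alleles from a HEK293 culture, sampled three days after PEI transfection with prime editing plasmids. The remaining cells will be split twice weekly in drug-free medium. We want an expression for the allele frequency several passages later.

The telling detail is PEI without selection. Editing concentrates in heavily dosed cells, which probably suffer most, although that mechanism is unproven.

Let edited copies, initially fraction p, multiply by G while the rest gain d extra doublings. Their share is approximately pG/[pG + (1 − p)G × 2^d], or p/[p + (1 − p)2^d]. One lost doubling makes 20% into 11%.

Sample every three days to estimate d. Check neutrality by mixing sorted, recovered, genotyped cells. Reduce losses through gentler delivery or a selectable integrated editor, using CAG instead of CMV and verifying expression before faulting guides.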